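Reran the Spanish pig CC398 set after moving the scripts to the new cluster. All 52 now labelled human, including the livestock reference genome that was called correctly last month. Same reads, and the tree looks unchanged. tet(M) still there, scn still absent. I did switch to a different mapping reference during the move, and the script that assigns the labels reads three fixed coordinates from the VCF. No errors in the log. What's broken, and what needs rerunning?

Almost certainly the reference switch broke the labelling. Your three coordinates belong to the old reference, so the script is now reading unrelated positions, or finding no record and defaulting to human. Neither would raise an error. The miscalled control, unchanged tree and unchanged tet(M) and scn results all point to the labelling step.

To confirm, look at those three positions in the livestock control's old and new VCFs, and compare about 100 bp of flanking sequence between the references. If the flanks differ, you have your answer. Check the chromosome name too, because a changed name can make every lookup come back empty.

The quickest safe fix is to remap to the exact old reference, call variants and rerun the labels. If last month's VCFs survive, run the script on those first. Correct labels would also rule out a problem with the new cluster, while wrong ones would send you to tool versions and VCF parsing.

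If you'd rather keep the new reference, take about 200 bp around each original SNP, BLAST it against the new genome and require a single clear hit. Update the chromosome name and coordinates, complementing the expected alleles for any reverse strand match. Have the script compare actual bases rather than REF or ALT status, since those can swap between references. A variants-only VCF also omits both reference matches and uncovered sites, so call all three positions explicitly and require decent depth, say 10 reads.

On that route, only the genotyping at those sites, the labels and anything built from them need rerunning, including tree annotations, summary tables and host comparisons. The new alignments, the tree and the gene calls can stay, though check any other step that uses fixed coordinates, such as a masking BED file.

Before rerunning all 52, test one known livestock and one known human genome. Then make the script return "undetermined" for missing or conflicting calls, and stop if the reference checksum changes or either control fails.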